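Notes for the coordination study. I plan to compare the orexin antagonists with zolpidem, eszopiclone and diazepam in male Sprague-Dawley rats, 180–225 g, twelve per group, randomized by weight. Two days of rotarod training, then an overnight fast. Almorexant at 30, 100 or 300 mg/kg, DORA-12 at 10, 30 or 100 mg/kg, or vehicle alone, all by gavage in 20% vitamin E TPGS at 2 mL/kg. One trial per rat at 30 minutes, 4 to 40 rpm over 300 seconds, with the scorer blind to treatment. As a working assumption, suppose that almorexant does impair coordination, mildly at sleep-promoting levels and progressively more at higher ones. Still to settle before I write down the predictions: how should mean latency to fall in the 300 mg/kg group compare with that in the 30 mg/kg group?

The working assumption links impairment to drug level, so the prediction depends on whether 300 mg/kg puts more almorexant into the circulation and brain by 30 minutes than 30 mg/kg does. At 2 mL/kg, the formulations are 15 and 150 mg/mL. The top dose will probably be a suspension, and dissolution could limit how quickly it is absorbed. Concentrations may also still be rising at the time of the trial.

Could that erase the difference? Absorption would have to be almost at its ceiling at 30 mg/kg, so that ten times as much drug added virtually nothing. A less than proportional increase is plausible, but a completely flat one is unlikely. The rats are fasted, which favours prompt gastric emptying, and 20% TPGS helps to solubilise lipophilic compounds. Any saturation of first-pass metabolism would push exposure up at the higher dose. Testing before the peak also leaves the order intact, because all groups are tested at the same interval and a larger dose should still give a higher concentration on the rising part of the curve. Absorption may narrow the gap, but it gives me no good reason to change the predicted direction.

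The assay has room to show that gap. Impairment at 30 mg/kg should be mild, leaving latencies well above the floor, and the accelerating rod challenges even well-trained animals. A single trial will add scatter, while shared training, randomization and blind scoring keep the comparison fair. I cannot assign a difference in seconds from the assumption alone.

I expect vehicle rats to stay on longest, the 30 mg/kg group to fall slightly sooner, and the 100 mg/kg group to lie between the low and high doses. Mean latency to fall should be shorter at 300 mg/kg than at 30 mg/kg.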